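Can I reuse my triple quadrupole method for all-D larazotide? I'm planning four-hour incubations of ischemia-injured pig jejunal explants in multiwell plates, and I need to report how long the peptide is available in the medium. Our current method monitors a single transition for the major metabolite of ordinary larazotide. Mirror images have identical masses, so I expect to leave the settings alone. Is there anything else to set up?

Add transitions for the intact peptide and for products trimmed from each end, then run a time course. The masses do match, but the dominant product changes. L-larazotide mainly gives a fragment missing its C-terminal glycine, while the D form mainly gives one missing a single N-terminal glycine. Your one channel could stay quiet while the parent disappears.

On injured pig jejunum ex vivo, the D form lasts only about twice as long as the L form, so be prepared to lose most of it in four hours. Experience differs from lab to lab, which is why you need numbers from your own plates.

1. Set up detection for the parent and for products lacking one N-terminal glycine, both N-terminal glycines, the C-terminal glycine alone, and all three. This matters most, because a targeted method sees only what you list. Calibrate the parent in your medium.

2. Put D and L peptide at equal concentration in separate wells with matched explants. Prepare tissue-free wells for each too.

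3. Collect medium at 0, 30, 60, 120 and 240 minutes, quenching each sample promptly.

4. Plot parents and fragments against time. The method is working when you can quantify each parent throughout and compare any loss with the products that build up. If ln(parent concentration) falls linearly with slope −k, the half-life is 0.693/k.

Then act on the pattern. Loss in tissue-free wells calls for a look at adsorption or chemical instability. Loss only with explants, but without these fragments, calls for examining uptake, passage through the tissue and other cleavage products. With little loss, treat the peptide as stable for that incubation. If the parent drops as glycine-trimmed products climb, report the half-life, choose your incubation length around it, and test several doses instead of just loading the wells with more.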